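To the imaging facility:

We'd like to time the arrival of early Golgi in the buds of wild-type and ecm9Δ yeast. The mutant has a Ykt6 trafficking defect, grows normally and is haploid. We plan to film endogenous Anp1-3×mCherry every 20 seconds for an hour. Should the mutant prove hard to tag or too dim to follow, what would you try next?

Reply:

Your timing would rest on one modified protein behaving equally well in two backgrounds. Added bulk can hamper a protein that otherwise looks fine. The adenosine A2A receptor, tagged on its inner tail, binds antagonist normally but signals poorly, probably because the tag obstructs a partner.

Anp1 is a wall-building enzyme subunit, and the slight impairment that a tag probably causes can leave you with no ecm9Δ strain. It is also depleted from this mutant's Golgi, whatever the tag. Faint cisternae could enter the bud unseen, making inheritance look late.

We would drop Anp1, skip Mnn9 for the same reasons, and film a protein outside the impaired pathway. Yol107w-3×EGFP is tolerated in both strains. Please check its cis localisation against Anp1 in wild type, then send both strains so that we can compare total and punctate brightness before timing arrivals. If you need red, that fusion will require its own brightness and tolerability checks.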